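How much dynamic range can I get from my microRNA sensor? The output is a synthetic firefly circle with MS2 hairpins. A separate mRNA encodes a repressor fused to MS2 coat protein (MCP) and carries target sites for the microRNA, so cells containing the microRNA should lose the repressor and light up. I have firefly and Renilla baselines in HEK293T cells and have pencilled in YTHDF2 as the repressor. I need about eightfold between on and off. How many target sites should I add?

The usual approach is to take a recognized circle-decay factor and then optimize the target sites, but the repressor sets a ceiling that extra sites cannot lift. If it leaves a fraction f of the output, perfect relief gives a range of only 1/f. YTHDF2 leaves roughly 0.6 on plasmid-derived circles. If yours behaves similarly, you will get less than twofold. You need f to be 0.125 or lower.

Try CNOT7 and DCP1A. People dismiss them because circles lack tails and caps, yet either can bring a synthetic circle to about 0.1 or less when tethered. Go by measured repression, because catalysis predicts it poorly. Inactive CNOT7 still works, and DCP2, the decapping enzyme itself, appears not to.

1. Make capped, tailed mRNAs for both MCP fusions and for Flag-MCP. Include your YTHDF2 fusion for a comparison in the same format.
2. Treat the firefly circle and a hairpin-free Renilla circle with RNase R, and check purity by electrophoresis.
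3. Seed 20,000 cells per well in a 96-well plate. A day later, transfect effector, target and reference at 6:1:1, totaling 100 ng.
4. At 48 hours, calculate f as firefly/Renilla with effector divided by firefly/Renilla with Flag-MCP. Verify steady raw Renilla and dependence on the hairpins.
5. Titrate the best effector to the lowest dose that meets your requirement, and check its onset. Excess repressor will be harder for the microRNA to remove.
6. Now vary the target sites. Divide normalized output with a microRNA mimic by that with a control mimic to obtain your real range.

The synthetic-circle evidence comes from one luciferase system, so eightfold is plausible but needs confirming with your IRES and hairpin placement. Expect some residual light. Also, do not describe the off state as RNA destruction without measuring the circle by junction-spanning RT-qPCR.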